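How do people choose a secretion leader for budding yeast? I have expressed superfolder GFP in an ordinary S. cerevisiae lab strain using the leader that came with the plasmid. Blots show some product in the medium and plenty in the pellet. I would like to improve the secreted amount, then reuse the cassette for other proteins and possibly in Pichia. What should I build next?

Start by placing mature superfolder GFP immediately after the Ost1 signal peptide, with the signal peptidase site intact and no pro region, Kex2 site or spacer.

Adding the α-factor pro region looks attractive because it speeds export from the endoplasmic reticulum (ER) through Erv29. For this GFP, though, it mostly compensates for poor posttranslational entry behind the α-factor signal peptide. Ost1 feeds the protein in during translation, and bulk flow probably handles exit well enough. In wild-type S. cerevisiae, the Ost1–pro hybrid secretes less than Ost1 alone and loses more through the vacuolar sorting receptor Vps10.

Then work through these steps.

1. Verify the choice. Not every lab gets the same ranking, so compare single-copy integrants by immunoblotting both medium and pellet.
2. Treat Pichia as a separate decision. Vacuolar loss of this GFP is negligible there. Expect both Ost1 designs to beat the complete α-factor leader, with the hybrid leaving little in the cells.
3. For every new protein, test Ost1 alone, the hybrid and the complete leader together. Any of them can win, and even other fluorescent proteins may behave differently.
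4. Examine product size or use mass spectrometry. A high yield can conceal incomplete leader removal, and direct fusions are usually cleaner.
5. Use microscopy before adding parts. Cytosolic signal points to failed entry, and vacuolar signal, confirmed with FM 4-64, points to diversion. Cells with a fluorescent ER may still be your best secretors.
6. If you see diversion and may edit the host, remove Vps10 domain 1, then make sure carboxypeptidase Y is retained. An F-fold gain implies that about 1 − 1/F of secretable product was being lost, provided synthesis is unchanged.
7. Recheck at your final expression level, since the pro region might help an overloaded ER.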